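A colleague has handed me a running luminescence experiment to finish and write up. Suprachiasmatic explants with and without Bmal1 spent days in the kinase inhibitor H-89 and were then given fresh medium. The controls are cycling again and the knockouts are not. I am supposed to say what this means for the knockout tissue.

Writing "permanently silenced" today would probably mislabel tissue that can still cycle. Following prolonged H-89, these knockouts typically restart only after a second washout, and neither the drug's reversibility nor the controls' recovery says otherwise. Once I have three to seven days recorded from the first change, I will give every dish new drug-free medium and collect at least seven more days. The pattern is not well established, so I will count explants showing repeated peaks after each change. Viability challenges and conclusions can wait until then.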